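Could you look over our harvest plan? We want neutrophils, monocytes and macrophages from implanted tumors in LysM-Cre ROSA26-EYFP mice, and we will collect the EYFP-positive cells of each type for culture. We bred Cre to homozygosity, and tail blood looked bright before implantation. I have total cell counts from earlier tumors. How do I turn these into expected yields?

Multiply each live cell count by sort recovery and by the fraction labeled within the tumor. Healthy blood can greatly overstate that fraction, homozygotes included. Pencil in 0.2 for neutrophils and 0.5 for monocytes and macrophages. Experience differs between laboratories, and these values reflect one mammary model, so replace them with your own endpoint measurements. Define populations with antibodies first, then read EYFP against tumors from Cre-negative mice. Run blood and lung alongside. Expect lung neutrophils to fare better, while near-total alveolar macrophage labeling confirms that your reporter is working.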